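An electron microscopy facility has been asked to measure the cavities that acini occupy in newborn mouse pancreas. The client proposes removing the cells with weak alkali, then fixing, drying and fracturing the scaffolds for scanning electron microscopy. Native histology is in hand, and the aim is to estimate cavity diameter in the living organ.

Write the measured diameter as D = D₀ × r × p. Here D₀ is the living diameter, r is the fraction remaining after cell removal, and p is the fraction remaining after microscopy preparation.

Recovering D₀ requires r to be known or near one. However, newborn matrix collapses even with short, weak alkali treatment, probably because it depends on cells for support. Thus r is unknown, and later fixation merely preserves the collapsed shape.

It follows that reinforcement must precede extraction. It must also leave cells removable, which excludes aldehydes. The carbodiimide EDC fits because it couples carboxyl groups to amines and is thought not to enter intact cells. That selectivity requires using it before membranes are disrupted.

Therefore, agitate fresh tissue in newly dissolved 5 mM EDC in 0.1 M MES, pH 4.7, for 5 minutes at room temperature. Rinse, then extract with acetone, 10 mM NaOH and DNase I.

Preservation of lobules and basement membranes has only qualitative support. Check r against native sections before drying, and assess p separately.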